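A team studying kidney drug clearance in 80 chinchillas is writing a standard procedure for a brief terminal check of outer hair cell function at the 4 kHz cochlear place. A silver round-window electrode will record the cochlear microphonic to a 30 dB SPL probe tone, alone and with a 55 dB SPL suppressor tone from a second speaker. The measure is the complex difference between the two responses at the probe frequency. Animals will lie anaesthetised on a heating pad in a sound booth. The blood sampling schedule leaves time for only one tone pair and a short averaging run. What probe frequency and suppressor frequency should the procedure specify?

Our two recordings share an animal, an electrode and a probe, so subtraction leaves whatever probe-driven current the suppressor changes. That current comes mainly from hair cells the suppressor pushes towards saturation, near its own excitation peak. The tempting choice is to put both tones near 4 kHz, but we need to ask whether the electrode would see those cells well in either recording.

The round window sums currents with their phases. Near the peak of a 4 kHz probe's travelling wave, phase rotates quickly with distance, so neighbouring cells largely cancel. Both recordings share that cancellation, and subtraction cannot undo it. A healthy ear could give a small, erratic residual that our short average would struggle to distinguish from damage.

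With the probe about an octave lower, its wave passes the 4 kHz place with little phase rotation, and those cells contribute together. A 4 kHz suppressor then picks out their share. Local damage should reduce both the available current and the amplification that makes the suppressor effective. At 55 dB SPL, suppression will spread somewhat towards the base, which is tolerable for a regional check.

Going much lower with the probe would invite more phase-locked neural potential, so we should stay just above 2 kHz, also avoiding an exact harmonic relationship. Separate speakers make loudspeaker intermodulation unlikely, the pad limits cooling, and these levels under anaesthesia should evoke little middle ear reflex. Steady electrical pickup subtracts out. Drift between recordings would survive, but interleaving them deals with that at no cost in time.

We should specify a 2.1 kHz probe at 30 dB SPL and a 4 kHz suppressor at 55 dB SPL, interleaving probe-alone and paired presentations. We can be fairly confident about placing the suppressor at the target frequency with the probe well below it, though the exact probe frequency is a judgement.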